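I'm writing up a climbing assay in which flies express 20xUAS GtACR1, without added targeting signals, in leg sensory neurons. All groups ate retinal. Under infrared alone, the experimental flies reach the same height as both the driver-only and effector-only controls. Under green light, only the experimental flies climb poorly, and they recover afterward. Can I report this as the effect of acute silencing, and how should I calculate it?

Subtract lit from unlit climbing height for each vial, then compare that change between your experimental flies and both controls, reporting confidence intervals. This calculation can mislead when strong opsin expression impairs animals before illumination, as can happen with 20xUAS Aion carrying trafficking and ER-export signals. Such cases call for excluding stray light and then lowering expression. Your retinal-fed flies climb normally under infrared, so their baseline is sound. Keep the line, show the recovery data, and report the difference as the effect of acute silencing.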